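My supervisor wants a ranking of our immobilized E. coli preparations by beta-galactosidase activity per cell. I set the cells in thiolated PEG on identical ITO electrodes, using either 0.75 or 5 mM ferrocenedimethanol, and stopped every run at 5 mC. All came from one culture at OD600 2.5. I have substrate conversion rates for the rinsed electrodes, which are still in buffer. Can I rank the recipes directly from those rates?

No, because the rates may mostly reflect how many cells you trapped. Below around 2 mM, matching charge generally leaves very little gel. Bacteria probably recycle the oxidized mediator before it crosslinks PEG, so slow delivery cannot simply be offset by longer deposition.

Count retained cells in confocal stacks, scale to the coated area and divide each rate by that total. This also checks your trapping, which matters because the threshold has only been established for one recipe. Remake nearly empty coatings at 5 mM and +0.8 V, adjusting duration only after confirming gel growth.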